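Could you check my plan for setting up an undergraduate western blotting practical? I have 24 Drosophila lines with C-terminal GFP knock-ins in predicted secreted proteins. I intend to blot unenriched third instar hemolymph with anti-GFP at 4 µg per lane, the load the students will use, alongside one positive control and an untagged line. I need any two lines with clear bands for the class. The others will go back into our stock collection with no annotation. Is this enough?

Yes, it is. Anti-GFP blots of unenriched larval hemolymph overlook many proteins that really circulate, somewhere around half or more. That matters when someone takes an empty lane to mean that a protein is poorly expressed or isn't secreted, and they then need several known circulating proteins to estimate the miss rate. You need any two lines that give clear bands, and you will record nothing about the rest. A circulating protein that your blot can't see would be of no use to the class anyway.

Go ahead in the ordinary way.

1. Rinse and dry the larvae, then bleed them into cold buffer with protease inhibitors, taking care to leave the gut intact. Spin out cells and debris, and keep the supernatant cold.

2. Measure the protein concentration, heat the samples in reducing sample buffer, and load 4 µg per lane. Keep to the students' load, since you are choosing lines that will work under their conditions.

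3. Put a size ladder, your positive control and the untagged sample on each gel. One positive control is enough to show that transfer and detection worked, and the untagged lane shows which bands are antibody background.

4. Transfer, check the loading with a total protein stain, and probe using the antibody dilutions and imaging settings planned for the class.

5. Look for a distinct band at the mass of the mature protein plus about 27 kDa for GFP, with no counterpart in the untagged lane.

6. Repeat the best few lines with freshly collected hemolymph to make sure that their bands are dependable.

You can stop screening as soon as two lines hold up on the repeat. Run the screen with the controls you proposed, expand those two stocks for the practical, and put the others back.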